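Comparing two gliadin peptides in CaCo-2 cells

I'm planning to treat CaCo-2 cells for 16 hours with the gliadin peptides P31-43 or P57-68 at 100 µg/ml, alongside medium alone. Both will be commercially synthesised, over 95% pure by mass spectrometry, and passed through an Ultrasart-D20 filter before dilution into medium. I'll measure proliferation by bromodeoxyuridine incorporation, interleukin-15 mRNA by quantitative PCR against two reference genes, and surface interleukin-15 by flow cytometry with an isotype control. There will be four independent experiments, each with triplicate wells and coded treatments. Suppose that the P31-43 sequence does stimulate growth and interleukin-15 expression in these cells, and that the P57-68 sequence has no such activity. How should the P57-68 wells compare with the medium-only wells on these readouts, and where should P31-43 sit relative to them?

Your comparison relies on the peptide being the only active thing added, and purity by mass spectrometry says little about endotoxin. Could lipopolysaccharide lift both peptide groups above medium? That concern is strongest for bacterially expressed proteins tested on sensitive cells such as monocytes. Your peptides are chemically synthesised, so they should start with little, and the Ultrasart-D20 is an ultrafilter with a cutoff of about 20 kDa that retains endotoxin aggregates. CaCo-2 cells also respond poorly to lipopolysaccharide because they express little TLR4 and MD-2. Substantial contamination would have to arise, pass the filter and stimulate fairly insensitive cells, which is unlikely.

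The filtration itself assumes that the wanted material is small and soluble enough to pass. Both peptides are about 1.5 kDa, well below the cutoff, and neither is strongly hydrophobic. P31-43 can self-associate, but most of it would have to be retained to erase the effect, and there is no particular reason to expect that from a freshly dissolved stock.

Synthetic peptides also usually carry trifluoroacetate. At roughly 65 to 70 µM peptide, with few basic groups, you would add something like 0.1 mM, similarly for both. That is unlikely to move these readouts appreciably in buffered medium over 16 hours.

Given the activities you have supposed, P57-68 should be indistinguishable from medium alone, within experimental scatter, for bromodeoxyuridine incorporation, interleukin-15 mRNA and surface interleukin-15. P31-43 should sit above both on all three, and you can reasonably attribute that difference to its sequence.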